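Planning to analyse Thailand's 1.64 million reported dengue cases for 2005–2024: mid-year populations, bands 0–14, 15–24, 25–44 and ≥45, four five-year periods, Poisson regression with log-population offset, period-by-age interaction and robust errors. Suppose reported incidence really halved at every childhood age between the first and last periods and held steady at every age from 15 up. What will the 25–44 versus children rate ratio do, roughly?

With a log-population offset, the Poisson model compares cases per person-year, so Thailand's shrinking child population is already accounted for. The period-by-age interaction lets each band follow its own trend, and exponentiating it gives the factor by which that band's rate ratio against children has changed.

Ageing within a band could shift its overall rate even when age-specific rates hold steady. But the average age inside these bands would move by only a year or so, which is far too little to rival a halving of incidence.

The 25–44 rate therefore stays about the same while the children's rate halves, and the rate ratio roughly doubles. If it started at 0.25, for example, it would end near 0.5. With children and 2005–2009 as references, the interaction coefficient for 25–44 in 2020–2024 should be about 0.69, the natural log of 2. Robust errors affect only the interval around it. The doubling comes from the fall in children, with no rise in adult incidence.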